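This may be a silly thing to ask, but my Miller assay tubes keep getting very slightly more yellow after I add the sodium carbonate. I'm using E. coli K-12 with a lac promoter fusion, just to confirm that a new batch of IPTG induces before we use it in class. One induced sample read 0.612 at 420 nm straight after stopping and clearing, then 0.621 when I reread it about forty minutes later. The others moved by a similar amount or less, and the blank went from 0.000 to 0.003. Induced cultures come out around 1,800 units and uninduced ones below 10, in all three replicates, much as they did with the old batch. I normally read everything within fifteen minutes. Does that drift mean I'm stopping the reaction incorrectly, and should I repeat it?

No, you are stopping the reaction properly, and there is no need to repeat it. Your sample rose by 0.009 in forty minutes, and the blank rose by 0.003, so the net change is about 0.006, or 1%. That is smaller than ordinary pipetting error, and it will be smaller still within your usual fifteen minutes.

A little creep is normal. ONPG hydrolyses slowly on its own in alkaline solution, and a trace of residual enzyme activity or instrument drift can add a few thousandths. An unstopped reaction at 1,800 units would have turned obviously yellower within minutes.

With about 1,800 units induced and under 10 uninduced in all three replicates, matching the old batch, your new IPTG is ready for class. Just have the students stop a blank alongside their samples and read everything in the same sitting.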